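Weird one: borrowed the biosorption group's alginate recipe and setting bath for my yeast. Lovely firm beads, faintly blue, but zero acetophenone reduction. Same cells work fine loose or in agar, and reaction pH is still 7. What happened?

My bet is that the setting bath contained copper, which has poisoned the yeast. Copper(II) makes very firm, blue alginate gels and is common in biosorption work, whereas calcium alginate with yeast should be cream coloured. Your active free cells and agar preparation also point to something in the borrowed materials.

Ask the group exactly what was in the bottle, as there are two likely versions:

- The bath may be a copper salt by design, in which case you need to substitute calcium chloride.
- It may be a calcium bath contaminated during their metal experiments, in which case fresh solution and clean glassware should solve it.

Remake the beads with fresh cells in 2% sodium alginate (final concentration), dripped into your own 0.1 M calcium chloride. Cure for 30 to 60 minutes and rinse well. Run the reduction with your usual glucose in MOPS or HEPES at pH 7 with 5 to 10 mM calcium chloride, since phosphate and citrate soften calcium beads.

To confirm the cause, drip half of that same slurry into their bath, then put a spoonful of each batch in warm glucose. If only the fresh calcium beads give off gas within an hour or so, the bath is responsible. A copper test strip will identify the metal, as will adding excess aqueous ammonia to a little of the bath, which turns deep blue if much copper is present.

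If both batches fail, suspect their alginate stock or an additive in the recipe, and switch to plain alginate from a fresh container. If the new beads ferment but reduce acetophenone slowly, make them about 2 mm across and match the cell loading to your free cell reaction. Agar will keep you going in the meantime.

I wouldn't try rescuing the blue beads, because the cells are probably dead and stripping the copper with EDTA would dissolve the gel. Put them and the used bath in heavy metal waste.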